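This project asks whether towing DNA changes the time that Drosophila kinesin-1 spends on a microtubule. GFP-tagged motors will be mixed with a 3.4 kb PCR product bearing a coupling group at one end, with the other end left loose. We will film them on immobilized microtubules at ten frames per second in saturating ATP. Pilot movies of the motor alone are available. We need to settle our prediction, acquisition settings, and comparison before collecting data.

Most people would calculate the drag, find it far below a piconewton, and predict no change. However, this DNA slows diffusion roughly tenfold, so a detached motor may rebind between frames and merge two runs. We will plan for runs about 1.5 times the bare duration, choosing illumination, movie lengths, and microtubule lengths that capture the tail even if the mean doubles.

The DNA will carry a second color, and colocalized runs will be scored separately, because pooling with uncoupled motors would hide the effect. Those uncoupled motors will be our internal control. We will fit both groups with one minimum duration and bootstrap the ratio of their means.

Assuming brief gaps and unchanged intrinsic detachment, p = 1 − τ_bare/τ_cargo estimates the fraction of escapes converted into unseen rebindings. A good exponential fit will not exclude merging.

The expected size rests on limited evidence, and the mechanism is inferred. We will confirm that velocity is unchanged and DNA alone does not stick, then test whether higher salt shrinks the ratio.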